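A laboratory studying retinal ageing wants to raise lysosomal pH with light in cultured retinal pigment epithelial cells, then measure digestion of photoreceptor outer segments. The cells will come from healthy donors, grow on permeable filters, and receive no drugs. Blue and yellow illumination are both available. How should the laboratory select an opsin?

Healthy, untreated lysosomes keep pumping protons, so any added transporter acts on a system that can push back. A pathway that releases cations may lessen the voltage resisting the pump, and the extra pumping may exceed the proton loss.

This is the tentative explanation for ChR2 acidifying lysosomes in HEK293T cells. Retinal cells also rely on V-ATPase, so the same reversal is worth suspecting. Undiminished digestion could then be mistaken for tolerance of high pH.

Select by measured effect, since proton permeability is no guide with the pump active. In HEK293T cells, ChR2 alkalinises only after pump inhibition, while the chloride pump NpHR3.0 does so without it. Start with lysosomal NpHR3.0 and lysosomal pHluorin, stimulating at 594 nm and imaging with dim 488 nm light. Add outer segments only once the reporter brightens in these retinal cells and stays flat in illuminated opsin-free controls.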